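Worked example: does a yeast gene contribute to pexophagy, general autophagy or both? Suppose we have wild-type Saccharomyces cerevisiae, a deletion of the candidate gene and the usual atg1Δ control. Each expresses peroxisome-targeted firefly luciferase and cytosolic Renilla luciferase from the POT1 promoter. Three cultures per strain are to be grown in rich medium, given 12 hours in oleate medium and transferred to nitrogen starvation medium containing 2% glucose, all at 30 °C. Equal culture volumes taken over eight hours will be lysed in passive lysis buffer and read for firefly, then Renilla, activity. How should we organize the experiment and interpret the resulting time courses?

Both reporters accumulate in oleate, and glucose then represses POT1, so starvation follows a largely fixed pool of each enzyme. Firefly luciferase reaches the vacuole inside peroxisomes, while Renilla arrives with bulk cytosol, and proteolysis extinguishes their activities. Any residual division merely shares the enzyme among more cells, so equal culture volumes are the right basis. Normalizing to cell density would create a false decline.

Activity could also disappear through unfolding or non-autophagic proteolysis. This would obscure the answer only if it approached the autophagic rate, which is unlikely for peroxisome-enclosed firefly at 30 °C, though it matters more for the slower Renilla decline. The atg1Δ strain measures that background directly. It likewise reveals signal lost through poorer extraction as starved cell walls toughen, provided lysis time is constant.

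Some firefly enzyme could remain in the cytosol and follow bulk autophagy. Its import is normally efficient, so this should only slightly narrow the range. A deletion that disrupts peroxisome formation or import would be the exception, and a peroxisomal fluorescent marker can check any apparently selective hit.

Cells should be washed free of oleate and sampled immediately after transfer, then every two hours. Each reporter should be expressed as a percentage of its own starting value and compared with atg1Δ at the same time. The two curves should be read separately, since Renilla is itself cargo. Wild type should lose firefly substantially and Renilla more slowly, while atg1Δ retains most of both. A deletion that preserves firefly but loses Renilla normally indicates a pexophagy-specific role. Preservation of both indicates shared autophagy machinery or vacuolar degradation, while preservation of Renilla alone indicates a role mainly in bulk autophagy. Wild-type curves indicate no detectable requirement under these conditions, and intermediate curves indicate a partial contribution.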